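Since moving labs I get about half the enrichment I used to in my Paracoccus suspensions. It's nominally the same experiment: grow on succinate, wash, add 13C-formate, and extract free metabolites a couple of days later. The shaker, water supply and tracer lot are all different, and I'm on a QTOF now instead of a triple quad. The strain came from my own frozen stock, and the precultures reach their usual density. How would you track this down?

My best bet is that the new shaker has changed aeration, so the formate runs out earlier and unlabelled reserves dilute the pools before you harvest. Paracoccus also assimilates formate largely by oxidising it and refixing the CO2, so extra ventilation can carry your label away. Normal growth on succinate tests neither effect.

I'd work through it in this order:

1. Clear the QTOF first, because that takes only an afternoon. Run an unlabelled extract, a known labelled mixture and a sample at full strength and tenfold dilution. Enrichment that shifts with dilution suggests saturation or lost weak peaks. If you have an old extract, rerun it, since the triple quad may have counted an interference as label.

2. Run a time course at two shaking speeds, say 120 and 220 rpm, with your old flask type, closure, fill and cell density. Measure enrichment, residual formate and pH in duplicate at 2, 6, 24 and 48 hours. If label peaks and falls as formate disappears, harvest earlier or feed more often. Formate yields little energy, so cells that aren't growing may lose label even when refed. If yours do, harvest before consumption slows. If formate lingers and faster shaking helps, oxygen is limiting. If pH climbs, use 50 to 100 mM MOPS.

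3. Alongside that, include flasks with your usual trace elements added to the suspension. Formate dehydrogenase needs molybdenum and iron, which your old water may have supplied. Supplement their precultures too, and keep the addition if consumption recovers.

4. Check the tracer's certificate and assay the stock concentration. A bad lot is unlikely, but a dilution error is easy to make. Proton NMR with an internal standard gives both concentration and enrichment.

If formate is being consumed and never runs out, yet enrichment stays low, suspect CO2 loss or dilution. Try sealed bottles with about 90% air headspace, checking that oxygen lasts. As a fallback, supply 10 mM 13C-bicarbonate with unlabelled formate. Strong labelling shows that fixation works, while weak labelling suggests the cells need longer to adapt after succinate.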